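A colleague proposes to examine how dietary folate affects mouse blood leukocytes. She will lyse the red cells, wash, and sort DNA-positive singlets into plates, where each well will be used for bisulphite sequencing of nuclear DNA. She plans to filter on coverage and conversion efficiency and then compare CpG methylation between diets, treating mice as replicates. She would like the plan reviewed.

This preparation deserves extra attention when the readout is RNA, because haemoglobin transcripts can remain in many wells and may bias expression comparisons. In that setting, one would score globin per well and, if it were common and substantial, test with and without adjustment.

Her measurements, however, come from nuclear DNA. Neither an enucleated red cell nor free RNA contributes any, so the methylation calls need no globin correction. Her filters suit the assay, and the mouse is the right unit of replication. She should proceed as written.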